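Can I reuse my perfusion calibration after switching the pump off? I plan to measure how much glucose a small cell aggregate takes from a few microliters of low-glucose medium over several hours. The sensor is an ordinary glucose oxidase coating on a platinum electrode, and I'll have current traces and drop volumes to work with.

Check first, because enzyme-made peroxide can accumulate in still drops and inflate glucose readings, though some setups barely show it. Run matching cell-free drops containing an enzyme-free coated electrode. If its signal stays small and evaporation-corrected glucose reads true, keep your calibration.

If peroxide is substantial, multiply background-subtracted current by V(t)/V0, the remaining volume fraction, and try fitting two decaying exponentials, for peroxide clearance and glucose depletion. Tentatively assign the faster to depletion, which includes the sensor's consumption. Assay glucose in harvested drops, and go with the assay wherever they differ.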